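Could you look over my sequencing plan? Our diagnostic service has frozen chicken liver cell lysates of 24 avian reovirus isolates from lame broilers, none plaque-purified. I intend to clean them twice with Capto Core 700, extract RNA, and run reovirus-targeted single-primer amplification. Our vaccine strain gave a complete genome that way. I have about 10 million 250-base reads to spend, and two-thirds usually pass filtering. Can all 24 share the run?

They probably can, provided you remove chicken rRNA before making cDNA. As planned, expect only about 1–5% viral reads. The resin traps molecules below roughly 700 kDa, so large host RNA probably travels with the virions, and amplification is too unselective to compensate. A culture-adapted vaccine strain can perform well despite this.

1. Keep both resin rounds, and extract RNA from the unbound fraction.
2. Hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs.
3. Digest with RNase H, remove the probes with DNase I, and clean up with beads.
4. Reverse transcribe, amplify and prepare libraries.

This usually gives over 50% viral reads, but budget for 10% because your isolates are uncharacterized. For 200× depth, each needs 200 × 23,500 / (250 × 2/3 × 0.10), or about 280,000 reads. All 24 need under 7 million, whereas at 2% they would need about 34 million.

The evidence is limited, so first map a few pilot libraries to chicken and virus. After assembly, check coverage on all ten segments.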